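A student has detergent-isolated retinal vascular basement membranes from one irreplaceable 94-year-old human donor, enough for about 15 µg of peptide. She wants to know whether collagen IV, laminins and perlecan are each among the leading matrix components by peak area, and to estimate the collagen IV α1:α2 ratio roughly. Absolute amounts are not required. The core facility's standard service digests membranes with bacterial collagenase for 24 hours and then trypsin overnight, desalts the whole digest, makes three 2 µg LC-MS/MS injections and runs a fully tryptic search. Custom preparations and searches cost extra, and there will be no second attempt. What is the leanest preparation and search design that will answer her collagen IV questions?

Start with what collagenase does to the protein she cares about. It cuts the repeating Gly-X-Y sequence, reducing most of the collagen IV triple helix to small fragments. Many will be lost during desalting, and most survivors will lack the ends that a fully tryptic search requires. That sounds fatal, but each chain also ends in a globular NC1 domain of about 230 residues, which collagenase leaves intact. Trypsin turns this into ordinary searchable peptides, and because the whole digest is kept, the released domains stay in the sample.

Next, ask whether those peptides are enough. NC1 is only about a seventh of the chain, so summed peak area will understate collagen IV relative to laminins and perlecan. However, collagen IV is a major structural component of these membranes, and she only needs to know whether it is among the leaders. It should still appear there, although the exact order will mean little.

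The ratio is better protected. Each α1 and α2 chain carries exactly one NC1 domain, and their sequences differ enough to tell them apart. Individual peptides ionize differently, but averaging several per chain supports a rough estimate. Cross-links and age-related modifications will remove some peptides, which is another reason to use several.

Would paying for something different help? Omitting collagenase risks leaving the heavily cross-linked matrix of a 94-year-old undissolved. A semi-tryptic search with hydroxyproline would recover some helical fragments, but their uneven recovery would add little to the ratio. Material is sufficient too, since three injections use 6 of her 15 µg.

Use the standard service, including its fully tryptic search. I am fairly confident it will answer both questions. Estimate α1:α2 from the average areas of several strong, chain-specific NC1 peptides per chain, and report collagen IV's total peak area as an underestimate of its share.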